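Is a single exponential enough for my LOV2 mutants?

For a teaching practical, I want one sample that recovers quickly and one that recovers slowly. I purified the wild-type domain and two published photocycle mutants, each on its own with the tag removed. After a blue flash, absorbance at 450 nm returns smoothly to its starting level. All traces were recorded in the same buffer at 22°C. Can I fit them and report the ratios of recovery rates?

Best answer: Yes. Extra caution applies when LOV2 controls a fused enzyme, where these mutations can cause dark activity and change shutoff less than predicted. Evidence there is mixed, so such fusions need individual lit and unlit checks.

Your domains have no attached enzyme, and absorbance directly follows the recovery you want. Fit A(t) = A∞ − ΔA·exp(−kt), inspect the residuals, and divide each mutant's k by the wild-type value. Report these as isolated-domain rates in your buffer at 22°C, and choose whichever samples fit the class period.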